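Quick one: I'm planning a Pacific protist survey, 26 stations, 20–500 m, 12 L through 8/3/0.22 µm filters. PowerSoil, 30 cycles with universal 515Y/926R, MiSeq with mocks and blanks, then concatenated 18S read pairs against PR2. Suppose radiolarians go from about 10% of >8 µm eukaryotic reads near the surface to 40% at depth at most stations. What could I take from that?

The 515Y/926R primers bind stretches of small-subunit rRNA genes that are conserved across all three domains. The eukaryotic product is usually too long for MiSeq pairs to overlap, so concatenating them keeps those reads, and PR2 readily identifies radiolarians from them.

Could a shared primer pair miss enough eukaryotes to create your trend? It would have to miss a major group that changes sharply with depth. These sites match most major marine protist lineages, and you use the same primers throughout, so the scattered mismatches are very unlikely to generate a fourfold rise across most stations.

You could conclude that radiolarians make up a substantially larger share of the eukaryotic rRNA gene pool in the >8 µm fraction at depth, consistently across your survey. That fits their ecology and the decline of phytoplankton below the sunlit layer. Report it as relative read abundance, since gene copies per cell vary and a larger share needn't mean more cells per litre, and test the surface-to-depth contrast paired by station.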